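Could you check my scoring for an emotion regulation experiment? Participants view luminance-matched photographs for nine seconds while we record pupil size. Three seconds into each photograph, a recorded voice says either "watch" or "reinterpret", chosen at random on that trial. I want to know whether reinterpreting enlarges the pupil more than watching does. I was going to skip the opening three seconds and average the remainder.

Go ahead and average seconds three to nine. Subtract a baseline taken just before the voice, average by instruction for each participant, and run a paired comparison. Skipping the start loses information when the conditions are different kinds of image, because pupil responses can become category-specific within about half a second despite equal luminance. Your conditions do not exist until the randomly chosen word is spoken. Whatever the photograph does to the pupil before then cannot depend on the instruction, so your window already covers the comparison from its beginning.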